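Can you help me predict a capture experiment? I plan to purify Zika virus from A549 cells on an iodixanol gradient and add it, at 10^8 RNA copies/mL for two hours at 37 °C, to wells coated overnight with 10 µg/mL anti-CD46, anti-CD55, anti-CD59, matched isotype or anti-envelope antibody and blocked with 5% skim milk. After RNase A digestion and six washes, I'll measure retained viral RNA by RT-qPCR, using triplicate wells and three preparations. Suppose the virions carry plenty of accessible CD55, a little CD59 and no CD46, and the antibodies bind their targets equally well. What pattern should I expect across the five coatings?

RT-qPCR is sensitive enough to detect the few virions that stick to any coated well, so even your negative wells will probably give a Ct. That would obscure capture only if sticking rivalled specific binding. With purified virus, milk blocking, six washes and RNase to remove exposed RNA, it should be well below capture through an abundant, accessible protein. It is also shared across the coatings, and the matched isotype measures it, so it cannot readily mimic a CD55-specific signal.

Expect **anti-envelope ≥ anti-CD55 > anti-CD59 > anti-CD46 ≈ isotype**. Anti-envelope should usually retain the most, since each virion carries 180 copies of E. Anti-CD55 should be clearly above isotype and may approach the envelope signal. Anti-CD59 should give a modest increase, and is the one most likely to sit near background. Anti-CD46 should be indistinguishable from isotype.

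Express each as fold enrichment over isotype within each preparation, treating the three preparations as your replicates. The signal counts captured virions, so it will not scale directly with protein copies per particle.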